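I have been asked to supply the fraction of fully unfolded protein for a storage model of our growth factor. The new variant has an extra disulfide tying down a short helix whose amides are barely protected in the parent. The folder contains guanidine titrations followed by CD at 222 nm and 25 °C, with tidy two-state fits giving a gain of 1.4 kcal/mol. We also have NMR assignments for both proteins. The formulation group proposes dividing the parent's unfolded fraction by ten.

That factor assumes the whole gain belongs to the core. But the disulfide holds a helix that already opens independently, and CD counts that helix along with the others. Its transition could merge with global unfolding and inflate a convincing two-state fit. I will give formulation tenfold as a likely ceiling and have them run the model with almost no reduction for now.

The input they need can come from hydrogen exchange. I will follow both proteins in matched D2O buffers on one schedule, sampling densely from a quarter of the parent's core half-life to three half-lives, with a few later points. I want rates good to about 5%, and I must check for self-association.

For each amide, PF = k_intrinsic/k_observed. Provided reclosing outpaces chemical exchange (EX2), the most protected amides give ΔΔG = RT ln(PF_variant/PF_parent). The unfolded fraction then scales by exp(−ΔΔG/RT).

Larger effects near the disulfide get reported separately. Evidence for this kind of overestimate is thin, so our rates will decide. I will also request a direct aggregation test, since local stabilization could still help storage.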